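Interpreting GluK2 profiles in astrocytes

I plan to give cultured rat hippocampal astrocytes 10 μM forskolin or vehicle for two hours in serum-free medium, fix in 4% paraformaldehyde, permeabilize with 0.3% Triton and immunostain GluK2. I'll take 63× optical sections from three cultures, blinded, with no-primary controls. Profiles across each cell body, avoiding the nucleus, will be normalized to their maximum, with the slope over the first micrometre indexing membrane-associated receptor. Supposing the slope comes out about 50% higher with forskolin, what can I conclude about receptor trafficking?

My first question is what else could steepen a fluorescence profile at a cell's edge. Cultured astrocytes are usually flat, tapering to a margin much thinner than an optical section, so even a uniformly distributed protein gives a signal that rises gradually inward. Raising cAMP with forskolin, especially without serum, is a classic way to make them stellate. Within an hour or two, the cytoplasm retracts, leaving processes and a rounder, taller cell body.

Would that be enough? A margin a few tenths of a micrometre thick could be replaced by a wall several micrometres high, filling the optical section almost immediately. I would expect that to be easily capable of raising the slope by 50% without any receptor moving to the membrane. Normalizing to the maximum removes brightness differences but leaves this geometry, and no-primary controls don't address it.

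I also wonder whether the signal is at the surface. Triton exposes intracellular GluK2, and a resolution of roughly 250 nm cannot separate plasma membrane from vesicles or endoplasmic reticulum just beneath it. Retraction could bring those pools right up to the new edge.

So I could conclude only that forskolin changes the edge profile, most likely through stellation, with trafficking neither shown nor excluded. I would run the same analysis on a cytoplasmic fill and a membrane marker in the same cells, expecting the fill to steepen too. To test trafficking, I would measure surface relative to total GluK2 by surface biotinylation, or by labelling intact cells with a validated extracellular-epitope antibody.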